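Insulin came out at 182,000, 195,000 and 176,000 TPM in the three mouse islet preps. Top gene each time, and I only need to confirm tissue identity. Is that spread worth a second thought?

No, that spread is fine. All three values are within about 6% of their mean of 184,000 TPM, which is well within ordinary variation between islet preps. Insulin at the top, making up nearly a fifth of the transcripts, is what you'd expect from mouse islets, so you can call the identity confirmed and carry on.

If you report the figure, say whether it is Ins1, Ins2 or their sum, since mice have two insulin genes.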